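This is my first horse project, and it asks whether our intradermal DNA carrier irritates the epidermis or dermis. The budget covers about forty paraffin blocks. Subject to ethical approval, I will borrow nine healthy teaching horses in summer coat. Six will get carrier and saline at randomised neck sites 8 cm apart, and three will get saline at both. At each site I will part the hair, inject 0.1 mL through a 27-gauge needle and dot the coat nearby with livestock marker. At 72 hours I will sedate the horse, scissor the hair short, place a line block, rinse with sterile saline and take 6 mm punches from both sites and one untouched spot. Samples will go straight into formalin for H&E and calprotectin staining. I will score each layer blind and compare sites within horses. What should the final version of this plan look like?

Three punches from nine horses make 27 blocks, so the budget holds with about thirteen spare. Needle injury is matched by the saline sites, and the saline-only horses show how much two identical injections differ. Spread of 0.1 mL across 8 cm is unlikely. Scissoring and rinsing just before biopsy leave too little time for an infiltrate to form, and the untouched sample shares any artefact from that handling or the line block.

What I have very little of is room for error in position. The bleb will be roughly a centimetre wide and should flatten within hours, while my punch reaches only 3 mm from its centre. A dot placed nearby does not define that centre, and it sits on hair that will be exposed to three days of sweat, rolling and grooming. I cannot be sure it will vanish, but even a 5 mm error could put most of the punch outside the exposed skin. A strong reaction would guide me to itself, whereas a mild one could be missed and scored as normal. Blind scoring would not rescue that, because a missed site looks just like a well-tolerated injection.

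Sampling sooner would help the mark survive, but would catch more needle inflammation, and sampling much later could miss a resolving response. I will keep 72 hours and limit my conclusion to that time.

The final plan changes only how I mark the sites. On injection day, I will scissor two small notches in the coat, 2 cm either side of each intended site, without touching the skin. I will inject so that the bleb lies under the central hole of a clear template aligned to those notches. At biopsy, with the neck in the same posture, I will realign the template and mark the centre before shortening the hair, then punch there.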